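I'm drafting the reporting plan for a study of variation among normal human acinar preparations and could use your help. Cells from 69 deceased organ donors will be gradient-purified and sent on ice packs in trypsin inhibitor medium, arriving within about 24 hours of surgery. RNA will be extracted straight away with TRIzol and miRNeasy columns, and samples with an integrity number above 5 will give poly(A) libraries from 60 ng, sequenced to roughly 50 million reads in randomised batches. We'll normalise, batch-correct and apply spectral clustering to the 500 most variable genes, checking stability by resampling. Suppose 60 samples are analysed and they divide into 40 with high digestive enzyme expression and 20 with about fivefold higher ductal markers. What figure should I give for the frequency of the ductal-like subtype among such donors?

An integrity cutoff of 5 stands out for cells so rich in ribonuclease, because it admits partly degraded RNA, and poly(A) selection then loses the 5′ portions of transcripts. Could that create your smaller cluster? Degradation mainly shifts counts according to transcript length and stability, so a quality cluster should be marked by a broad loss of long transcripts of unrelated function. To explain your result, it would have to raise ductal markers together by about fivefold relative to digestive enzymes. That is unlikely, since ductal markers include both short transcripts such as KRT19 and long ones such as CFTR, and the enzyme transcripts are mostly short and comparatively well recovered. Showing integrity numbers and 3′ bias by cluster in your usual quality table will let readers see this for themselves.

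Give the figure as 20 of 60, or 33%, with a 95% confidence interval of roughly 22–46%. Describe it as the proportion of analysed donors whose acinar preparation had a ductal-like expression profile, and state that nine of the 69 were not analysed.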